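When is adding nothing the wrong control?

Take calcium away from a transporter in negatively charged vesicles at low salt, and transport can stop. You might infer calcium regulation, but magnesium restores it too, probably because the membrane simply needs doubly charged ions to stay stable.

Or silence a gene in fly neurons with an RNA hairpin, and watch the energy sensor AMPK become active. A hairpin with no target can do that too, possibly by engaging the silencing apparatus. Each time, a generic effect looks specific.

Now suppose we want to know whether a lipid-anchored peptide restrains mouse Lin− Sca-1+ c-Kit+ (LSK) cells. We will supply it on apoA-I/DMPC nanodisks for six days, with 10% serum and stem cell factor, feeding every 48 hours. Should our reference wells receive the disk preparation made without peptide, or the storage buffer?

Again the interesting feature comes attached to something substantial, which may act by itself. The peptide is our calcium identity or hairpin sequence, and the disk is everything else. But here the generic effect could oppose the one we want, making a real inhibitor look useless.

You might guess that HDL-like particles slow growth, since HDL restrains progenitors under LDL stimulation. Yet empty disks can increase both total cells and absolute LSK numbers in such cultures, without detectable β-catenin stabilization. We don't know why.

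So choose peptide-free disks, matching composition, lipid and apoA-I doses, detergent and feeding. Keep a few buffer wells to measure the carrier, and judge the peptide by absolute counts relative to empty disks.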